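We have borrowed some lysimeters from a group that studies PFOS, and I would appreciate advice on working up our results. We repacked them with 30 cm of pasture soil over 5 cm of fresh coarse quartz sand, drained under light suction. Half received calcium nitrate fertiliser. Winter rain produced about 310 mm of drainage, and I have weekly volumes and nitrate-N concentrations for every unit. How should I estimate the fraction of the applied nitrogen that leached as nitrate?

Use the ordinary cumulative load calculation. A drained sand base can hide months of leaching when the solute is strongly surface-active, as PFOS is, because it accumulates where pore water meets air. You are measuring nitrate, which does not accumulate there and barely sorbs to clean quartz. It travels with the water. At a water content around 0.1, your sand holds only 5 mm, which is negligible beside 310 mm.

For each week, multiply nitrate-N in mg/L by the litres collected. Sum over the winter for each unit. Subtract the mean total of the unfertilised controls from each fertilised total, then divide by the milligrams of nitrogen applied to that unit. Give a confidence interval that reflects variation in both groups, treating lysimeters as the replicates.

Call this the apparent fraction leached, since fertiliser can also alter the turnover of soil nitrogen. If concentrations were still above the controls at the last sampling, say that the loss was continuing. The sand calls for no correction or redesign.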